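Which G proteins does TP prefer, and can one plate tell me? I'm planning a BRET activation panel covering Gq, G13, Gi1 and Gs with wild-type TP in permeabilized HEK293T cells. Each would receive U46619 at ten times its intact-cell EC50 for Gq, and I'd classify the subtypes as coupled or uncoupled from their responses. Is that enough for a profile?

You could miss real partners, because permeabilization cuts agonist potency at TP about 30-fold in G protein assays and shrinks signals. This isn't uniform across labs, so test it with Gq first. Titrate GTP around 1 µM and subtract GTP-only responses. In matched intact and permeabilized wells, express your dose's response as a fraction of the saturated response. Keep your range if both reach about 90%, and inspect raw baselines if traces are flat. If permeabilized wells respond but fall short, profile each subtype from a full curve spanning 0.3 to 1,000 times the intact-cell EC50.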